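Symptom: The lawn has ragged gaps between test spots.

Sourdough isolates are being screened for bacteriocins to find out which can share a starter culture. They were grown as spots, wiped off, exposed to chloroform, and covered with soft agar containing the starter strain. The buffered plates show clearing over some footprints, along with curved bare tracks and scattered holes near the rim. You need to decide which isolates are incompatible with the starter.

The gaps may be true inhibition. Peptides that soak into agar poorly can apparently be dragged far from their producer as the top layer is poured. Discarding the plate could hide an antagonist, while blaming the closest spot could exclude a compatible isolate.

Give every possible source its own plate and include an uninoculated control. Look for inhibition that returns, even with a different outline. Because this explanation rests on sparse evidence, pour duplicates from another direction. Tracks that follow the pour support it, while matching gaps in the control suggest a bad overlay.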